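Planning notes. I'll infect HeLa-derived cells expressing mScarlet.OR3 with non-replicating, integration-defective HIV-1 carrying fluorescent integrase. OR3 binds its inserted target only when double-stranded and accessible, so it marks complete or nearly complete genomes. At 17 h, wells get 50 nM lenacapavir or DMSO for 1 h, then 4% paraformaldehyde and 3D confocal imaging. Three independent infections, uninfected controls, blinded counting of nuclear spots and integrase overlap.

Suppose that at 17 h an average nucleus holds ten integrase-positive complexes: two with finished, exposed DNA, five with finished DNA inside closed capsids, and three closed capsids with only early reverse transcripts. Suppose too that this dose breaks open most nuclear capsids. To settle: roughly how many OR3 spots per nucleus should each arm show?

OR3 reports DNA that is both double-stranded and accessible, so opening a capsid can add a spot only if the target inside has already been made. The question is whether the three early complexes could catch up during treatment and be counted too. They would have to complete most of reverse transcription within the hour, although it normally takes several hours, and breaking the capsid tends to stop synthesis by letting reverse transcriptase escape. They should stay dark.

In DMSO, only the two exposed genomes can bind OR3. One extra hour of natural uncoating should add little to what has accumulated over 17 h.

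With lenacapavir, those two remain visible and most of the five finished, enclosed genomes join them. OR3 is already present in the nucleus, so an hour should be enough for it to assemble on newly exposed targets. Opening four of the five gives six spots, and opening all five gives seven.

**I expect roughly two OR3 spots per nucleus with DMSO and six to seven with lenacapavir, about a threefold increase.** Uninfected controls should show essentially none. Many of the new spots should overlap or sit beside integrase signal, while the early complexes remain OR3-negative. The extra four or five spots will represent DNA that was finished before the drug was added and has now been uncovered.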